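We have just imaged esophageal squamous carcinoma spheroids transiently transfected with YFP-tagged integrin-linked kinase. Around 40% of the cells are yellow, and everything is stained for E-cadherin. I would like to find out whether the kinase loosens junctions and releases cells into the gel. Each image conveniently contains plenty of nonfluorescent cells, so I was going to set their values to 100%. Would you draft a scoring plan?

Take your baseline from separate YFP-only spheroids of similar size and transfection efficiency. The nonfluorescent cells have been living beside kinase-expressing cells and could be the ones losing their junctions. Setting them to 100% could then make a disruptive kinase appear to strengthen adhesion.

1. Image both cultures with identical settings. Record each cell's YFP status and whether it is interior, at the edge or detached.
2. Work out the proportion detached among all cells, and subtract the corresponding YFP-only proportion. This is your headline result.
3. Do that subtraction again for yellow cells and for nonfluorescent cells, each against its counterpart in the YFP-only culture.
4. Make the same three comparisons for junctional E-cadherin at matched positions. Add vimentin and N-cadherin, because partly mesenchymal cells can keep E-cadherin.
5. Obtain these differences for each independent transfection.

Describe any change in nonfluorescent cells as consistent with an influence on neighbors. Images alone cannot exclude faint or lost expression, so a firmer claim requires adding separately labeled, never-transfected cells to both cultures and scoring those.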